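Markers earn their reputations among the few cell types that someone happened to check, and other cells may satisfy them too. I've been reading about rat fat stromal cells being reprogrammed to make myelin. Several accepted identity markers are already on the starting cells, and another, O4, appears without full conversion, so success is overcounted.

Cultured retina offers a second example. The neuronal stain βIII-tubulin also labels some migrating glia, especially after loss of blood supply, and makes axon regrowth look greater. A glial stain, GFAP, exposes them. Both readouts need independent evidence of identity.

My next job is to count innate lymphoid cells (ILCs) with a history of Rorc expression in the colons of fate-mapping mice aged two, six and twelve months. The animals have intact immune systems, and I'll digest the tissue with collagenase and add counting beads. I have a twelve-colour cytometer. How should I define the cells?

Whatever rule I choose will serve as identity, and any lookalikes will be added to my total. The tempting rule is reporter-positive and CD3-negative. But αβ T cells share the reporter and can withdraw CD3 and their receptor together. They would be my glia, and their changes with age could pass for changes in ILCs.

I couldn't have guessed the size: roughly 40–80% of the gate can be apparent T cells, even with TCRβ excluded too. CD5 stays high on them, so it gets its own channel. I'll gate live, single, CD45-positive, reporter-positive cells lacking lineage markers, CD3 and TCRβ. Then I'll set a CD5 threshold using a fluorescence-minus-one control and each sample's T cells, and count only the negatives.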